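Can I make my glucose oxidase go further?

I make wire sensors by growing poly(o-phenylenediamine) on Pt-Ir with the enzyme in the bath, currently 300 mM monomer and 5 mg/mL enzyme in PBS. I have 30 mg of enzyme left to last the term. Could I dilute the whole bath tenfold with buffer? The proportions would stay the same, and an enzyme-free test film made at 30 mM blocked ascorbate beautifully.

Best answer: Dilute just the enzyme, to 1 mg/mL, and leave the monomer at 300 mM. That stretches your supply fivefold, probably with no loss of sensitivity.

Keeping the proportions constant won't protect you, because the enzyme-to-monomer ratio doesn't predict what ends up working in the film. The monomer concentration itself can matter enormously. Go down to around 10 mM and you may keep only a few percent of your signal or less, even with all the enzyme still in the bath. Whether 30 mM is enough is unknown. Your test film can't tell you, since ascorbate blocking stays excellent while glucose response collapses.

Not every lab sees this trend, so check it with small baths. Coat several wires with your present recipe, several with reduced enzyme, and, if you still want to dilute, several at each lower monomer step. Compare their glucose calibration slopes. Then measure each wire in 1 mM ascorbate and in 1 mM glucose, divide the first current by the second, and go with the recipe that scores lowest.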